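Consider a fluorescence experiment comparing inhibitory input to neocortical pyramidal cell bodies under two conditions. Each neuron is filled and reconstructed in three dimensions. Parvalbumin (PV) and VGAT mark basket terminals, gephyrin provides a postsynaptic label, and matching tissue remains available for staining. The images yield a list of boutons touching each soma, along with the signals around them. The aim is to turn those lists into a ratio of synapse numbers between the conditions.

Let a soma receive N true PV synapses and be touched by B bystander boutons. Counting appositions gives A = N + B, an overestimate.

If a fraction p of the synapses has detectable gephyrin, requiring gephyrin gives G = pN. On these somata p is roughly 0.65 to 0.8. With confocal intrabody imaging, G/A may be only 0.4, partly because A includes bystanders.

Between conditions, G₂/G₁ = (p₂/p₁)(N₂/N₁). A change in gephyrin is therefore indistinguishable from a change in synapse number. No constant can correct this, because p varies with cell and method and is lower for small boutons.

It follows that N needs an independent criterion. Select touching PV/VGAT boutons with gephyrin hidden, and accept those with GABA-A receptor α1 between bouton and soma, choosing distance limits against shifted-channel controls. Only then score gephyrin through every plane. Report A, the confirmed count and its gephyrin-positive fraction per cell and animal.

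Estimates of p are sparse and labs disagree, so verify some negative contacts by serial electron microscopy in your own tissue.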